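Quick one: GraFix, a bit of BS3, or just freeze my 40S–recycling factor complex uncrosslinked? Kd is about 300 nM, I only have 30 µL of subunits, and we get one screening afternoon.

I'd use a bit of BS3, and freeze uncrosslinked grids from the same mix first. Skip GraFix, because the gradient and subsequent buffer exchange could consume most of your 30 µL.

Occupancy depends mainly on free factor, so spend factor rather than subunits. With 200 nM 40S and 2 µM factor, a Kd of 300 nM gives about 86% bound in the tube. The crosslinker is insurance against losing it during blotting and at the air-water interface. If you need to dilute an uncrosslinked sample, use buffer containing factor.

Assemble about 25 µL at those concentrations, keeping at least half your stock in reserve if its concentration allows. Use HEPES with roughly 100 mM potassium acetate and 2.5 to 5 mM magnesium acetate, plus any nucleotide the factor needs. Check that neither stock brings in Tris or ammonium salts, which compete for BS3. Incubate for ten minutes at 25 to 30 °C, then split the mix. Freeze from one half directly, and give the other 0.5 mM freshly dissolved BS3 for 30 minutes on ice. Quench with 25 mM Tris pH 7.5 and spin for five minutes before freezing. Let the BS3 vial reach room temperature before opening, as moisture ruins it.

For each half, make two grids with thin continuous carbon, which suits about 50 to 100 nM 40S, and one unsupported grid undiluted. Freeze everything before the session and screen the BS3 carbon grids first. If those are clumped, move to the uncrosslinked ones, and halve the BS3 next time.

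You probably won't see the factor in raw micrographs, so save time to collect a few hundred movies from the best grid of each kind and run a quick 3D classification. If both come back empty, use your reserve with more factor and 0.05% glutaraldehyde for ten minutes on ice.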